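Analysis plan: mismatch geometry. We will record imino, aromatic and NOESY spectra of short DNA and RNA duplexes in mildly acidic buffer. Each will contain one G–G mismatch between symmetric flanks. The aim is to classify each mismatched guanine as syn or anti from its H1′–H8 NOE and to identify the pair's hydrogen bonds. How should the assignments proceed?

We will inspect linewidths before calling any weak NOE anti. At pH 5.4, such mismatches can give broad peaks and two upfield iminos, probably from a Hoogsteen pair exchanging between syn–anti and anti–syn with only one imino bonded. Visibility alone will therefore justify no hydrogen bond. Broadened samples will be examined at several temperatures well below melting, with a short-mixing NOESY where H8 is sharpest. Failing that, we will try N1-methylguanosine at one mismatch position and seek a downfield, syn C8 shift. Since methylation could impose syn, we will accept that assignment only if the remaining iminos nearly match the unmodified duplex's.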